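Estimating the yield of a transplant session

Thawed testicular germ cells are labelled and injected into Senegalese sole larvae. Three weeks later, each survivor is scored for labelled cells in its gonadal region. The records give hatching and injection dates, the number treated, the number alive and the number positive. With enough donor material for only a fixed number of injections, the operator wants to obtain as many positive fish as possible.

A positive larva must both survive and incorporate cells, so expected positives equal N × s × p, where N counts injections, s is survival and p is incorporation among survivors.

If only immune maturity mattered, the youngest hosts would maximise p. Instead, p reaches roughly a quarter as metamorphosis begins and is less than half that well before or afterwards. Waiting until then has no evident cost in s.

Therefore, inject at metamorphic onset, around 5.2 mm and day 10 at 22 °C. The peak is only loosely located, so test adjacent days.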